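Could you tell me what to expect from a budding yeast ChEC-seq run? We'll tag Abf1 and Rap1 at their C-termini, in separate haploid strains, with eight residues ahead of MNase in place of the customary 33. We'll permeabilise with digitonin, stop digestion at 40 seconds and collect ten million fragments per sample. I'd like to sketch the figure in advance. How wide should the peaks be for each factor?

You're applying one tether change to two differently built proteins. The route from a binding surface to an attached enzyme runs through the protein before it enters the linker. A floppy stretch along that route can make the trimming irrelevant, while a domain that holds the enzyme aloft can make it decisive.

Those are probable explanations, and they wouldn't let me predict an unfamiliar factor, but the behaviour of your two is known. Expect Abf1 to cut essentially as it does with the long linker, with no narrowing. Expect no detectable cleavage from Rap1, whose C-terminal domain is predicted to rest above the parts that grip DNA. Your figure could wrongly suggest that only Abf1 occupies these promoters.

Since the short linker buys nothing for one and loses the other, make both with the 33-residue version, keeping its triple FLAG and cloning residues. Before preparing libraries, check for a calcium-dependent smear by about 2.5 minutes, when free MNase barely cuts. Healthy growth won't tell you this. If you then want a different cutting pattern, try the other terminus with the long linker.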